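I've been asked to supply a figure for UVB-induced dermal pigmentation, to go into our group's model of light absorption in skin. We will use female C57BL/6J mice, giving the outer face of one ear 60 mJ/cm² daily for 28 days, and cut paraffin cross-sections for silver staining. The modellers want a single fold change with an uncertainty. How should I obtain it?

A fold change needs a baseline, and the handiest one, the inner face, belongs to the organ I'm treating. Any baseline that treatment can reach may move, and its movement gets written into the result.

I remember this from immunology. Destroying an abundant protein can put more of its fragment on a cell's surface, but also more of the carrier that displays it, probably because carriers are short of fragments. Dividing fragment by carrier then understates the rise.

The inner face would be my carrier, although I can't deduce which way it moves. That has to be known, and under this regimen its dermal melanin falls below normal, while the total for both faces changes little. I would be handing the modellers an inflated gain, and omitting a loss.

So I'll add matched sham-irradiated mice, stained and thresholded alongside the others. I'll outline the dermis on each side of the cartilage, record melanin-positive area per millimetre of ear length, and average within each animal. The modellers will get three ratios to sham, each with a confidence interval: outer face, inner face and their sum.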